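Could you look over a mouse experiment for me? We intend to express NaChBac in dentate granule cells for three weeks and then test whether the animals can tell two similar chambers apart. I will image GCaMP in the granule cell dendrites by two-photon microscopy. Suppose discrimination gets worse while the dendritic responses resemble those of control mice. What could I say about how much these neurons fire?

Their excitability would still be unknown. In Drosophila Kenyon cells, four days of adult-only NaChBac strongly suppresses spiking and impairs learning, yet axonal and dendritic odour responses look normal. Whether mice share this mismatch isn't established, and NaChBac does excite some other neurons.

Patch granule cell bodies in vivo at three weeks, alongside identically treated controls without the channel. Give both the same current steps and count fast spikes, excluding plateaus. Without patching, somatic imaging might expose a deficit but cannot demonstrate normal firing. Interpret the chamber test once you have the counts.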